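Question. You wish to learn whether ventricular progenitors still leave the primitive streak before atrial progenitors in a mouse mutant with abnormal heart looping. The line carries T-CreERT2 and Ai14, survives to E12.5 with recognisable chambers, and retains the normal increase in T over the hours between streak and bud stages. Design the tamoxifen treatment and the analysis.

Model answer. Order is to be inferred from a recorder whose efficiency changes during the events being recorded. If a single exposure spans those events, the strongest record may belong to the most efficient period, however far that is from the start.

Here the exposure lasts at least 24 hours. In normal embryos, an early dose labels atria around threefold more completely than ventricles, probably because CreERT2 rises with T. The same pattern in the mutant could be misreported as a reversed order.

As completeness depends on the driver as well as the drug, use loss of label with delayed dosing. After two-hour matings, gavage successive litters with 0.08 mg/g at times from E6 plus 8 hours to E7 plus 11 hours, including E7 plus 7 hours, when normal ventricles are largely spared. Stage parallel litters in case mutants lag. At E12.5, compare the labelled fraction of myocardium between chambers within each heart. Whichever chamber loses label first had the earlier progenitors.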